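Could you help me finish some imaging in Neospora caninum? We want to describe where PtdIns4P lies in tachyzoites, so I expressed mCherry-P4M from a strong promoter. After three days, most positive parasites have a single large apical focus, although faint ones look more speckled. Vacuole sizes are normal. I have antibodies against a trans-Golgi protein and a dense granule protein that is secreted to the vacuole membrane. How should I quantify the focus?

Use your granule antibody first, to find out whether that structure exists without P4M. In the close relative Toxoplasma, high P4M expression collects granule cargo into an apical cluster of undersized vesicles. It passes for the Golgi and leaves growth intact. I can't assume Neospora does the same, but your faint cells may be the more faithful ones.

1. Stain probe-free parasites, your transfectants and a P4M K568A non-binding control together. Classify cargo as dispersed, clustered or absent without looking at mCherry. Cover at least 50 vacuoles per condition in each of three replicates. Clustering specific to functional P4M is your decisive result. Diffuse mutant fluorescence alone only shows that localisation requires binding.

2. Make a GOLPH3 reporter, which binds far more weakly, and use no tandem repeats. Divide cells into total-brightness bins for each reporter, and accept only bins with cargo resembling the probe-free sample.

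3. Correlate each reporter with both antibodies. Be suspicious of a focus that matches cargo well and the trans-Golgi poorly. If you also try FAPP1, view it live, as fixation scatters its signal.

4. Log division stage. In Toxoplasma, P4M relocates to the Golgi when division begins, even though cargo stays clumped.

5. Quantify cargo secretion under identical acquisition settings as [(vacuole membrane mean − parasite nucleus mean) × membrane area] / [(whole vacuole mean − background mean) × whole vacuole area]. A fall of about half is the Toxoplasma guide, but establish your own baseline.

6. If you have super-resolution or electron microscopy, check whether the focus resolves into vesicles smaller than control granules.

7. Should you need a stable line, set up an auxin degron and select with the reporter suppressed. You can then test whether clusters come and go with it.

Publish locations from the accepted bins, without claiming relative pool sizes. If the cargo cluster depends on P4M, describe it as induced.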